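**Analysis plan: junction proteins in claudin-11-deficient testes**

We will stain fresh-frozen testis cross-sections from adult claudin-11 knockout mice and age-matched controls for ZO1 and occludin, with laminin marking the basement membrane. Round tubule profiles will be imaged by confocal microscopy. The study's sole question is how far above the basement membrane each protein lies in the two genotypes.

Sections mislead when basal ZO1–occludin overlap is taken to mean continuous or sealed junctions, since adult claudin-11 knockouts keep that overlap despite a leaking barrier. Our endpoint is depth, which cross-sections show directly, so the ordinary analysis applies.

An observer blind to genotype will draw intensity profiles perpendicular to the basement membrane and measure the distance from the laminin peak to each protein's peak. We will average within each mouse, compare genotypes with the animal as the unit, and report the depth differences from sections alone.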